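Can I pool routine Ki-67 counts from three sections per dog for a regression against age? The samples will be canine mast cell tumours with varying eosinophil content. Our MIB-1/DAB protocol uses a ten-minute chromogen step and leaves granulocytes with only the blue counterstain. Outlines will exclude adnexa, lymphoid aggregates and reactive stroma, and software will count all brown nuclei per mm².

**Best answer:** Pooling assumes that your one marker counts the intended cells, and markers carried into mixed tissue can collect others too. In rat spleen, the supposed T cell marker CD4 also stains many B cells, inflating T cell counts.

For that to happen, the bystanders must actually take the label. Granulocytes in mast cell tumours often do stain faintly, which inflates automated Ki-67 scores, but yours stay blue. They would dilute a percentage, yet they add nothing to a count of brown nuclei, and your denominator is area.

So pool as usual. Add the brown nuclei from all three sections, divide by their combined outlined area, and enter one value per dog in the regression.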